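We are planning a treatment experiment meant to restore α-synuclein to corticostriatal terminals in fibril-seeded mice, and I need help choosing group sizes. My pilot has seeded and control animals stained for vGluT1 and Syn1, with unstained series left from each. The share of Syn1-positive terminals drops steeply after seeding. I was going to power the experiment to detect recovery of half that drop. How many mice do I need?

Verify the deficit before sizing anything around it. Syn1's epitope (91–99) adjoins the fibril core and may become inaccessible during aggregation. A drop in positive terminals can look several times smaller with another antibody, and a treatment that merely exposed the epitope would resemble rescue.

Take two adjacent spare series per pilot mouse. Stain both for vGluT1, adding Syn1 to one and C-terminal Syn9027 to the other. Within vGluT1-defined outlines, measure intensity above background and reduce it to one mean per animal. Express each antibody's deficit as 100 × (1 − seeded mean / control mean).

Proceed if both show a deficit, making intensity the primary endpoint. For 80% power at two-sided 5% significance, you need roughly 16 × (SD / difference)² mice per group. Use half the smaller deficit as the difference, with the between-mouse SD also expressed as a percentage of control. Halving the difference quadruples the requirement.

Keep both antibodies in the main experiment. Masking is too poorly documented to supply a correction factor, so your own paired stains must guide you.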